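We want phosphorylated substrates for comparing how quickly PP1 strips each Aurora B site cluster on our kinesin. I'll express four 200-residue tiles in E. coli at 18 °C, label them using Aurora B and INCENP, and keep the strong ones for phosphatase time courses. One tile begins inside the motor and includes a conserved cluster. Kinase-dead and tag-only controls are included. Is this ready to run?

Your boundaries are set by length, so one falls within something that normally works as a whole. Partial removal can be more disruptive than fuller removal, because what stays behind may interfere. Infected mice can even survive better with both major T cell subsets depleted than with just one gone. The reason is unknown, and only the pattern carries over.

In your panel, the motor remnant could fold badly and keep the kinase from its cluster. Your controls catch false positives only, so you would discard that tile and lose a conserved cluster from the comparison. It may not happen with your kinesin, but a bacterial fragment can appear inert while a shorter part of it is an excellent substrate.

Add one step before running. For every cluster in or next to the motor, make a nested construct of roughly 120 residues, with ends in loops and flanking sequence around the sites. Note solubility and compare labeling per mole. Keep any region that labels reproducibly at either length, confirm its sites by mass spectrometry, and take the conserved ones into the time courses even when other tiles are stronger.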